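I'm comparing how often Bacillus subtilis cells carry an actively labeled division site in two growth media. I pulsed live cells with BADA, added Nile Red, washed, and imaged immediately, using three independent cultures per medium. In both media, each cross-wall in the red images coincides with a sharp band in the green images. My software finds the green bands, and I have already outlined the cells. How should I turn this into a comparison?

You can use the green bands as you intended. Counting them would mislead you if the probe left septa unmarked. That happens in live Deinococcus radiodurans after about 30 minutes with BADA, when the outer wall fluoresces and growing septa stay essentially dark. There, a membrane stain has to supply the missing divisions. In your images, every cross-wall seen with Nile Red also carries BADA in both media, so the green channel is showing the structures you want to count.

Apply one detection rule to all the images, and check a few fields by eye to make sure the software follows the visible bands. Decide beforehand how to handle chains, so that a septum shared by two neighbors is counted once. Leave out cells cut off by the image border.

For each culture, divide the number of labeled division sites by the number of cells. Plot the three values for each medium and report the difference between their means with a confidence interval, treating cultures as the replicates.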